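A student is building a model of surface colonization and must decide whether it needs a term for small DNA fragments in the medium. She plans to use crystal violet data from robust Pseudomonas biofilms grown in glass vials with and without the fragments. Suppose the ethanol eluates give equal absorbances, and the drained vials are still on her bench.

**1. Can she omit the DNA term now?**

No. In such biofilms, small DNA increases the dye ethanol leaves behind while ethanol readings stay near controls.

**2. What should she measure next?**

She should elute both groups' vials with 10% v/v acetic acid for 1 hour, read at 570 nm, and compare groups separately for each solvent.

**3. How should the result enter her model?**

She should expect more residual dye with DNA. Because DNA itself binds crystal violet, she should keep the term provisionally and set its value from independent counts of attached cells.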